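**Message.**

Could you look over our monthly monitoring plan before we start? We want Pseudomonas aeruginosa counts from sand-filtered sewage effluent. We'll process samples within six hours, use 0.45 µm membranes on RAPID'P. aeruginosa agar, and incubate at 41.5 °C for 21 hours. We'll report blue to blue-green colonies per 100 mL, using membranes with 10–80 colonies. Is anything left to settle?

**Reply.** I paused at the scoring, where anything that departs from the expected look is rejected for good. Mistakes made that way don't average out, because the same kind of real case fails every time. Computational chemists meet this when they retain only receptor models that hold a drug in its known position. They can lose their best screening model, whose unusual pocket possibly fits other drugs better.

Your expected look is blue to blue-green, and it would have you understating the discharge month after month. As it happens, most P. aeruginosa from effluent form brown-tinged colonies on this agar, so you could miss around nine in ten. Most colonies that are only blue or green belong to other organisms, so even your trends could mislead.

Score blue, green, brown and blended shades as presumptive. Then transfer each straight onto the same agar, without a membrane, up to eight per plate, for another 21 ± 3 hours at 41.5 °C. Expect roughly a quarter to fail and almost all true P. aeruginosa to grow again. Report those that regrow in a presumptive colour, of which about nine-tenths should be the target.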